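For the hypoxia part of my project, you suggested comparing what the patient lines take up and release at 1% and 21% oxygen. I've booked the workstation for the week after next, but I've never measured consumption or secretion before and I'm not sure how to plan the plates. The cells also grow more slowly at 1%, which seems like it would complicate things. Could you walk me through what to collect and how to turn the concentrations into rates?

Measure the change in most nutrients over about 24 hours and divide by the average cell number during that interval, which corrects for slower growth.

- For each line and oxygen level, seed three wells for starting counts and four for medium and final counts, plus three cell-free wells. Aim to finish below 80% confluence.
- Adapt the cells for 24 to 48 hours, and equilibrate medium overnight at each oxygen level.
- At time zero, rinse, add a measured volume (0.5 mL for 24-well plates), save fresh medium and count the starting wells.
- At 24 hours, collect the medium, spin it, freeze the supernatant at −80 °C and count the cells. Change and collect hypoxic medium inside the workstation.

The rate is (spent concentration minus cell-free concentration) × volume ÷ (average cell number × hours), so negative values mean uptake. For exponential growth, the average is (final count minus starting count) ÷ ln(final count/starting count), or the simple mean if growth is negligible. Using µM, mL and millions of cells gives nmol per million cells per hour.

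Pilot 8, 24 and 48 hours next week, looking for 10 to 30% depletion of key nutrients and allowing for faster glucose use in hypoxia. If yours are glioblastoma monolayers in serum-free physiological medium, glutamate can run out within about three hours, hiding any oxygen effect on its uptake. Not all cultures do this, so check at 0.5, 1, 2 and 3 hours too and, if it falls quickly, use the early linear decline for its rate.

Then run three independent experiments, filling spare wells with PBS to limit evaporation.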